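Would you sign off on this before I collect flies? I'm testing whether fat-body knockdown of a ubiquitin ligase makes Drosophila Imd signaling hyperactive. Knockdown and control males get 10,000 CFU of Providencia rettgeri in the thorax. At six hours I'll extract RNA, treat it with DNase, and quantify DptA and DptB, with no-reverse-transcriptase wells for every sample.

Genomic DNA is the usual concern with these short genes, but your DNase step and control wells deal with it.

Consider instead that both measurements must rise from a heavily stimulated baseline. Two gauges near the top of their range can agree perfectly and both overlook an excess. Your Diptericins may be such a pair, and their agreement would make a false negative convincing.

I'd sign after one revision. Six hours into an infection this strong, both can fail to register the loss of an Imd inhibitor that Attacin D (AttD) picks up, although a ceiling is only the suspected reason. Base your decision on AttD relative to infected controls, and don't require the Diptericins to agree.

The evidence across labs is inconsistent, so verify that an infected pirk mutant gives elevated AttD, and include unchallenged flies. Revalidate for any new stimulus, because AttD can acquire Toll input that disguises the loss of a Relish-only repressor.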